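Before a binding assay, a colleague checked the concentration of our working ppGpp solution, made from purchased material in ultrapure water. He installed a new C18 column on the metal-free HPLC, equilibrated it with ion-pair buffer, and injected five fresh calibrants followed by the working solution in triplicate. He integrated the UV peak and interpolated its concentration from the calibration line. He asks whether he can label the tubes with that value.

Yes, his approach is sound. This separation becomes misleading when dozens of bacterial extracts have gone through a column, apparently leaving divalent metals that split ppGpp into sharp and flat components. Under those conditions, periodic cleaning with 50 mM EDTA at pH 8.0 is warranted, and quantification may need to move to anion exchange. His column was new and received only eight injections of pure compound on metal-free equipment, so it had no such deposits. He can average the three values, account for any dilution and label the tubes.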